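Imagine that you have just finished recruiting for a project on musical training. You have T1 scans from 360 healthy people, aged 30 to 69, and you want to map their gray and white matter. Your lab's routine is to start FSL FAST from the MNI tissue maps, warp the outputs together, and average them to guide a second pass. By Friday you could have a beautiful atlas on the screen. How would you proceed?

Friday's atlas would probably show too much white matter and too little gray. Merely starting FAST from MNI priors can tilt every segmentation in the same direction, and you cannot average away an error that everybody shares.

So remember two decisions. The first is to make your priors from segmentations that used none. Take the corrected, extracted brains, segment them in native space, and look over the partial volume maps. Sort people into decades. In each decade, put gray matter intensities on one scale, align rigidly to MNI, and average. Keep registering nonlinearly and averaging, at finer scales, until the root mean square change levels off. Carry the tissue maps along those final warps and average each class.

The second decision is to let those priors work all the way through. Register them to each person, supply them with `-A` and their transform with `-a`, and add `-P`. Otherwise, your age matching may be wasted.

Direct evidence comes mostly from younger adults, so test overlap with held-out manual labels, particularly in your oldest volunteers.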